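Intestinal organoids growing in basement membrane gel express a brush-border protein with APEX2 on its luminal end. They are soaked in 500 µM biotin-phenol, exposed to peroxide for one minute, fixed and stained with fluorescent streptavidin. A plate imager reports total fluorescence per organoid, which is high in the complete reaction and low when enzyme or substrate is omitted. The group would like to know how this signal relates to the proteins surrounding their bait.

Begin with the fate of a radical. It can label a nearby protein, be quenched, or travel and label something distant. Total fluorescence adds the first and third outcomes together. Both require enzyme and substrate, so the controls cannot separate them.

As a rough model, let N radicals escape quenching, and let the bait's surroundings offer S reactive sites. While N is well below S, most react locally. Once N far exceeds S, local label levels off near S, and some fraction f of the remainder reaches the target-rich matrix. Then:

local label / matrix label ≈ S / [f × (N − S)].

Matrix micrometres away can thus outshine the bait, and extra substrate makes matters worse. Lowering N removes distant label at little initial cost to local label. Since N grows with concentration and reaction time, the procedure follows.

1. Co-stain bait and biotin, take confocal sections from lumen to gel, and measure the distance between their peaks. Use the luminal bait, since a basal one would look correct regardless.
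2. Lower N, which matters most. Run 500, 50, 40, 20 and 10 µM substrate, each with a 30-minute incubation and one minute in 1 mM peroxide. Alternatively, quench at 15 seconds.
3. For each cell, compute R = (bait-domain intensity − background) / (matrix intensity − background). Select high R with overlapping peaks and reliably visible signal.
4. To test for a matrix sink, treat labelled, fixed samples with 0.05% collagenase for 30 minutes. Matrix signal should disappear, and higher laser power may reveal faint local label.
5. Repeat the series for each new compartment or preparation, including organoids released from gel, and image the final condition before proteomics.

Saturation is an inferred mechanism, and these amounts come from HRP in one fly tissue. Their relevance to APEX2 rests on shared chemistry, so let the organoid images decide.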